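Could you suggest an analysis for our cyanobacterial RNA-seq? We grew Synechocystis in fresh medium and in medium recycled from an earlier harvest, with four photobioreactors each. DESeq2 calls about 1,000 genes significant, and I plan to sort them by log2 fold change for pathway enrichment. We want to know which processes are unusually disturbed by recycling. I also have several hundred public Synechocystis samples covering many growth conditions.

Correct for each gene's general variability, its transcriptional plasticity, before ranking. Otherwise, habitual stress responders will bury tightly constrained metabolic pathways.

In the normalized public data, fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS. Plasticity is the residual plus the average fitted value. For your significant genes, fit log10|log2 fold change| against log10(plasticity) by LOESS, separately for each direction. Score genes as 10^residual + 10^(mean fitted value), restore their signs, and run enrichment. Report the conventional ranking too, and confirm new hits independently, because validation remains limited.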